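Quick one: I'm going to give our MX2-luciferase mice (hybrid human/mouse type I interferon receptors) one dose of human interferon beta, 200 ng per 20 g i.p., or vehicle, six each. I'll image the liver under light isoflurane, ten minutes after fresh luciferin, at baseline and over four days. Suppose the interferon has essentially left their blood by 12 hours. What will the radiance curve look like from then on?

The camera reports how much active luciferase is in the liver when you supply luciferin, so the tail depends on how long transcription continues and how long the message and enzyme survive. Once interferon has gone, bound receptors are internalised and feedback through SOCS proteins and USP18 helps shut signalling down. Firefly luciferase has a half-life in cells of roughly two to four hours, and its message also turns over within hours. Native Mx proteins can persist for days, but the reporter doesn't inherit their stability.

I did wonder whether intraperitoneal dosing would make the response misleadingly brief. A subcutaneous depot could extend exposure and shift the curve by some hours, which matters if you want to mimic patient dosing. But you have already specified clearance by 12 hours, and the route has little bearing on the decay after that.

The other candidate is light unrelated to your dose. Tonic interferon gives these reporters a real baseline, and injection irritation or contaminating endotoxin could add endogenous interferon. To sustain a plateau, that stimulus would have to continue for days, which is unlikely after one clean injection. If the human interferon did nothing, the treated mice would simply track the vehicle group, fluctuating modestly around their own baselines.

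Expect radiance to be still elevated at 12 hours but already falling from a peak at roughly three to eight hours. It should then decline approximately exponentially, halving every four to six hours or so, with only a small fraction of the peak left at 24 hours. It should be at or near vehicle levels by about 48 hours and flat through days three and four. These timings are rough, so image at about 3, 6, 12, 18, 24, 36 and 48 hours, because daily imaging alone would miss most of the response.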